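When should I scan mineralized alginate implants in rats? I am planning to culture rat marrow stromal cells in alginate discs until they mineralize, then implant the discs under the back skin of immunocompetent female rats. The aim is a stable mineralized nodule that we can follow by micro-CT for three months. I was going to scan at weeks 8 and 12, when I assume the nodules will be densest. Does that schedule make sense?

Don't count on the late scans being strongest. Under the skin of male NSG mice, GelMA mineralized in culture with human osteoprogenitors loses its CT signal and forms no bone without added BMP-2. The signal lasts about three weeks and is gone after about five, though that timing rests on limited observation. Persistence in alginate and in immunocompetent female rats is untested, so plan for possible loss and measure it.

1. Add BMP-2 to your main implants at surgery. The starting dose is 22.5 µg in 40 µL fibrin glue for a 65 µL gel, so cast your discs at that volume if you can. Subcutaneous tissue does not normally form bone, and BMP-2 induces it by recruiting and differentiating progenitors. In GelMA, this gives bone with marrow and a mineralized volume that grows for about two months.

2. Implant a few discs without BMP-2 as well. These tell you whether your material holds its mineral unaided.

3. Scan both sets at baseline and weekly through week 12. With only your two late scans, you could not distinguish a disc that lost its mineral from one that never had enough to detect.

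4. Use the same scan settings and one fixed threshold throughout, and plot each implant's mineralized volume against time. If alginate behaves like GelMA, the discs without BMP-2 will fade while the loaded ones gain mineral.

5. Section the implants at the end if you want to call them bone, because a CT signal alone does not establish that.

Longer or stronger mineralization in the dish is no substitute for step 1. In GelMA, extra calcium and phosphate during preculture do not make the mineral last without BMP-2.

For your three-month study, build the main group with BMP-2, and keep it in later cohorts unless the unloaded discs hold their volume through week 12.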